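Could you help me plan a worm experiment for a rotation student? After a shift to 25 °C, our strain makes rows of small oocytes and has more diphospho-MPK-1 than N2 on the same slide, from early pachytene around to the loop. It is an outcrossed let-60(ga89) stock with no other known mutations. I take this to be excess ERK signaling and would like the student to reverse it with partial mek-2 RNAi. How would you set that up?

Your reading is sound. I would hesitate if an uncharacterized mutant had extra signal only in the loop and normal oocytes, since rskn-1 loss looks like that while behaving genetically like reduced signaling. You have a known activated Ras allele, with the early pachytene activation linked to its small oocytes. Go straight to the knockdown.

1. Maintain N2 and ga89 at 20 °C and synchronize them, so that age differences do not affect oocyte size.

2. Prepare feeding plates with empty-vector bacteria, undiluted mek-2 RNAi bacteria, and a few dilutions of the RNAi culture in the vector culture. You need a range because severe pathway loss arrests germ cells in pachytene and leaves few oocytes to measure.

3. Put L4 animals of both strains on each kind of plate and apply your usual shift to 25 °C. Keep a matching set at 20 °C. If the knockdown proves too weak, begin feeding earlier.

4. At the age when you normally see the defect, take DIC images. Have the student count oocytes and measure their areas at matching positions, with the sample names hidden.

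5. Dissect siblings from the vector plates and from a dose that preserves oogenesis. Prelabel the groups being compared with different marker antibodies, pool them for diphospho-MPK-1 staining, and set the exposure on vector-fed N2. Record early pachytene, midpachytene, loop and proximal oocytes separately.

6. Repeat with fresh plates on separate days, treating each animal as one observation within its replicate.

Expect a suitable dose to reduce the early pachytene signal and bring ga89 oocytes back toward normal size. The student can report that as suppression of excess Ras signaling by lowering MEK.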